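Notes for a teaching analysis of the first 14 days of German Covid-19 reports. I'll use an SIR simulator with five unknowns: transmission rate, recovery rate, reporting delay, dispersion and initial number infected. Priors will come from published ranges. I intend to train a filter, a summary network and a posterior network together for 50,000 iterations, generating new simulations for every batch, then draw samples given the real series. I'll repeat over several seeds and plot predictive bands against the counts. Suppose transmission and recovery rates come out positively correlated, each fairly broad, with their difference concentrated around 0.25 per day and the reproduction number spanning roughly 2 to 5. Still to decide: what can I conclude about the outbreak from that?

Follow an infection to your final number. It first has to be detected, and many were not. A constant missed fraction is absorbed into the initial number infected, and a fixed delay shifts the curve without changing its slope. Changing detection does matter: a doubling over the fortnight would add roughly 0.05 per day. That could trim the underlying growth rate, but explaining all of it would take about a thirtyfold increase.

The reports then become a nearly exponential series. With susceptibles barely depleted, its slope retains transmission minus recovery, while information about the separate rates is mostly left behind.

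Finally, the networks compress the series and approximate the posterior. They could shift or narrow it, but substantial error is unlikely with five parameters, fresh simulations and agreement across seeds. Your ridge is also exactly what the equations predict, and overconfidence would have to be severe to hide slow growth. Interval coverage on held-out simulations would quantify any remaining error.

You can conclude that reported cases grew at about 0.25 per day, doubling roughly every 2.8 days, and that under this model the outbreak was clearly above the epidemic threshold. The data do not separately determine transmission and recovery. Since R₀ = 1 + 0.25/γ, where γ is the recovery rate, your range of 2 to 5 corresponds to infectious periods of about 4 to 16 days and largely reflects that prior. Report it as conditional on the SIR model, the priors and reasonably stable detection.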